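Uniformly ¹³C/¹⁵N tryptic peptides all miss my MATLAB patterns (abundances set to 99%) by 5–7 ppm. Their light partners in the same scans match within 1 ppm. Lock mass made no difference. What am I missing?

Suspect the calculated heavy masses, since the light partners clear your calibration. Near full enrichment, isotopicdist can be off by this much, probably because its Fourier settings and mass reference assume natural abundance. Rounded isotope masses can also give a nearly constant ppm offset.

Take one peptide and add 1.00335484 Da per carbon and 0.99703489 Da per nitrogen to its light monoisotopic mass. Divide that shift by the charge when working in m/z, and exclude unlabeled additions such as carbamidomethyl groups. Compare the result with the fully labeled peak, usually the tallest for short peptides.

If it matches, check your isotope table and switch to a direct calculator such as emass or IsoSpec, since a finer grid (FFTResolution) may not cure it. Confirm that a simulation at 100% reproduces your hand value well within 1 ppm. If the hand value also misses, check the atom counts and look for overlapping peaks in profile mode. Adjusting the 99% won't help, because that mainly changes peak heights.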